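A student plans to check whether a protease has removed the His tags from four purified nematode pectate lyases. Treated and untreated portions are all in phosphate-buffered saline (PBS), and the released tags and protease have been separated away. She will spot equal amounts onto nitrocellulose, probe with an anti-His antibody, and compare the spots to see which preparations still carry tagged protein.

**When would PBS mislead someone studying these enzymes?**
It can do so in leaf tests, making a macerating enzyme seem almost inactive. Those tests need phosphate-free buffer near each enzyme's optimum, with buffer-only controls.

**Does that concern apply to her membrane?**
It does not, because the signal comes from an antibody binding a tag, which requires no digestion of tissue.

**How should she proceed?**
She should spot the samples directly from PBS, dry and block the membrane, then probe, wash and develop it, using each untreated portion as the positive control.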